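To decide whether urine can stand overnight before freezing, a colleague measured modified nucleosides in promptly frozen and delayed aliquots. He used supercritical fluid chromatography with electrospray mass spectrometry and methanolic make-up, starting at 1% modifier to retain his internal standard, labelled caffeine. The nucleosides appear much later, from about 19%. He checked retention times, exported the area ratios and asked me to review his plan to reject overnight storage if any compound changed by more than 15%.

The storage decision depends on the standard's area, which he has not examined. It elutes in mostly CO2, where the spray can pulse even with make-up solvent and stable retention. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). An affected standard can scatter by roughly as much as his acceptance limit, creating or hiding an apparent loss. The main correction is to let the first nucleoside determine the starting composition, and I recommended these steps.

1. Run a scouting gradient to 50% modifier. A hybrid-silica diol column at 40 °C with 20 mM ammonium formate in methanol is a sensible first choice, provided all targets are detected.
2. Read off the modifier percentage at which the first nucleoside elutes, correcting for the gradient delay.
3. Begin a few points below that value. If 19% is confirmed, try 15%.
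4. Inject spiked urine about six times at the new start and six times at 1%. Compare RSDs for the standard's raw area, the nucleoside areas and the ratios. Scatter limited to early peaks points to pulsing, particularly if their UV areas are steady.
5. Check that the earliest nucleosides remain resolved and the standard clears the solvent front. If the standard does not, or the ratios are noisier than the raw analyte areas, choose one eluting among the nucleosides. It must be isotope-labelled if the compound occurs in urine.

The replicate check matters because the case for a higher start rests on preliminary work, and some columns and interfaces may not show the problem. A higher start is also unsuitable if any targets need low modifier levels to separate.

Once the ratios repeat well within 15%, he should remeasure both sets of aliquots with fresh calibration and then apply his storage criterion.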